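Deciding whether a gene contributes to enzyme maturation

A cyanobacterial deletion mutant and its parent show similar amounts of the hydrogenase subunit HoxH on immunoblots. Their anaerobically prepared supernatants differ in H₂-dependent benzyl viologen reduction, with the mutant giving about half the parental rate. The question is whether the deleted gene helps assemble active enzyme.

Extract preparation alone can shift rates about twofold, so this gap cannot yet be assigned to maturation. Even when kept anoxic, crude supernatants may lose activity early, and two strains need not suffer equally.

Put both through desalting columns in oxygen-free buffer, then supplement them with 2.5 mM freshly dissolved reduced glutathione. Record for about 200 minutes and compare the fastest half-hour rates, normalized to protein measured after the column. Support for this treatment is narrow, so include untreated and column-only controls. Pursue maturation if the deficit survives treatment across independent cultures.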